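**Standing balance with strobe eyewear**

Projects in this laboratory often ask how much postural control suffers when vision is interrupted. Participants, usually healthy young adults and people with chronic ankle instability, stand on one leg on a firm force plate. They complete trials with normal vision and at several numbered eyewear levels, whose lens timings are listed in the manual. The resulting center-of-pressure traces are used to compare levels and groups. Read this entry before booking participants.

1. **Work out what each level delivers.** With times in seconds, the cycle length is clear time plus opaque time. Divide opaque time by cycle length for the occluded fraction, and take the reciprocal of cycle length for frequency. With 0.1 seconds clear, extending opacity from 0.1 to 0.3 seconds raises occlusion from 50% to 75% and halves frequency from 5 to 2.5 Hz.

2. **Treat levels as named conditions.** Because two properties change together, a larger number does not guarantee a larger disturbance. Fitting a dose line can conceal a plateau or reversal.

3. **Write realistic predictions.** Healthy sway velocity should be roughly one and a half times baseline at 50% occlusion and rise little at slower, darker levels. People with ankle instability may do worst, and differ most from controls, at the faster level. That possibility is weakly established and its cause is unknown. Do not extend either expectation to milder occlusion, moving tasks or other populations.

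4. **Pilot with eyes-open and eyes-closed anchors.** This shows whether your levels differ in difficulty at all. To isolate the cause of a difference, adjust frequency and occlusion independently or dim vision without flicker.

5. **Counterbalance within groups.** Balance improves with practice, which flatters whichever level always comes last.

6. **Fix the analysis beforehand.** Select total or mediolateral velocity, as area and anteroposterior velocity may be less revealing. Express change as 100 × (level − baseline) / baseline. Run a two-sided test of the group-by-level interaction before combining levels, since averaging can dilute a difference confined to one.

7. **Verify any "low" and "high" labels.** Use them only if difficulty rose within each group. Review raw velocities, sequence effects and failures, because participants who repeat trials become both more practiced and more tired.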